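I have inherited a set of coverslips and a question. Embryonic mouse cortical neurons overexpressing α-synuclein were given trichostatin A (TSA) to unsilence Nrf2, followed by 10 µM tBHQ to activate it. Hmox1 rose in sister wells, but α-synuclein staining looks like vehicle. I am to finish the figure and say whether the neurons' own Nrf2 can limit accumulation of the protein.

Staining like this is the net outcome of everything tBHQ does. It activates Nrf2, but from about 10 µM it also stresses neurons, and oxidative stress encourages aggregation. The effects may cancel. That explanation is unproven, but Hmox1 induction cannot exclude it, so I need a gentler activator before answering.

I will give 1, 10 and 50 µM tBHQ or 5, 50 and 250 nM CDDO-TFEA for 8 hours. Astrocytes will report Nrf2 activation through Srxn1 qPCR, since repressed neurons cannot. Separate astrocyte-free neurons will report stress through Jun, with survival scored at 24–48 hours. The deciding comparison is Jun at equal Srxn1 induction. I expect 250 nM CDDO-TFEA to match the highest tBHQ dose without Jun induction or death, though I must verify that here.

Then I will repeat with 1 µM TSA for 8 hours and the chosen activator for 24. With CDDO-TFEA, α-synuclein should fall. I can credit Nrf2 if neither drug works alone and the combination fails in Nrf2-knockout neurons.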